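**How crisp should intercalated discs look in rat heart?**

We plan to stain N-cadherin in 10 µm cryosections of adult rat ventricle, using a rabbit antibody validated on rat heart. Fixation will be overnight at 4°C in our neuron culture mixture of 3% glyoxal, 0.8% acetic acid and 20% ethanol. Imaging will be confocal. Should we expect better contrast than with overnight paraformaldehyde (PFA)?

**Best answer**

Species reactivity is the usual concern, but your antibody is already validated on this tissue. I would look instead at the recipe, which earned its reputation on a different kind of specimen.

A formulation travels as a package, although each ingredient's usefulness depends on what it is applied to. An additive that suits the original material can cancel the main ingredient's benefit elsewhere.

Your suspect passenger is the acetic acid. In mouse heart, 0.8% lowers N-cadherin signal-to-noise about sixfold, to roughly the level of overnight PFA, and ethanol doesn't rescue it. The reason is unknown and the evidence is limited. For rat I can only suspect the same: dull discs, no improvement, and a mistaken verdict that glyoxal is useless.

Begin with the mouse heart starting recipe, plain 3% glyoxal. Mix 3.75 mL of 40% stock with 46.25 mL PBS, add neither acid nor ethanol, and record the pH. Fix matched pieces of ventricle overnight at 4°C in this, in this with acid, and in this with ethanol. Include 15-minute and overnight PFA controls. Draw intensity profiles across the discs and divide peaks by valleys. If rat behaves like mouse, the plain version should clearly beat the acidified one, and you should leave the acid out.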